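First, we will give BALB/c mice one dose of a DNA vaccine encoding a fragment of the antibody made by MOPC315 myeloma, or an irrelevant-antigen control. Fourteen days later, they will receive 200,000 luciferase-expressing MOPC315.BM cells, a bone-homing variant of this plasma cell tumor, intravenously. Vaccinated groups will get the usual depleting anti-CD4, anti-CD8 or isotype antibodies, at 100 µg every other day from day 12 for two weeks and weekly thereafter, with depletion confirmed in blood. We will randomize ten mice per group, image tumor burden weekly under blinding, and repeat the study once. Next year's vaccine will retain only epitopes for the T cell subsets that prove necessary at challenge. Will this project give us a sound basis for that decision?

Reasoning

Starting depletion on day 12 leaves most of the initial priming intact and allows two days to clear T cells, which suits a question about what is needed at challenge. Blood can overstate depletion in marrow, but repeated 100 µg doses should keep antibody in excess in such a well-perfused tissue. Ten mice per group can resolve differences of about 1.3 standard deviations in log tumor burden, so with a repeat, a major loss of protection should be visible.

That antibody excess makes me consider what else it could bind. Although MOPC315.BM is a plasma cell tumor, it expresses surface CD4. A 100 µg dose of IgG is about 0.7 nanomoles, or 400 trillion molecules. Against 200,000 tumor cells, that is two billion molecules per cell. The mouse's own CD4 cells, perhaps 50 million with 100,000 sites each, would absorb only about one percent of a dose. The tumor cells would therefore enter blood containing ample antibody to coat them and expose them to the same clearance that removes T cells.

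If that killed 90 percent of the inoculum, it would offset a tenfold increase in burden from losing helper cells, and continued dosing could suppress the survivors. Vaccinated mice given anti-CD4 could then look protected even if CD4 T cells were essential. Neither the isotype group nor the undepleted irrelevant-antigen group would reveal this, and the blood checks and repeat would both look reassuring. You could end up discarding helper epitopes that the vaccine needs.

As designed, the project is not a sound basis for dropping CD4 epitopes. I am fairly confident of the risk, though the amount of killing depends on expression in your stock. I would run the challenge with a CD4 knockout derivative, confirmed negative by staining and still able to grow in bone. I would also give the depleting antibodies to control-vaccinated mice, so that protection is measured between groups receiving the same antibody.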